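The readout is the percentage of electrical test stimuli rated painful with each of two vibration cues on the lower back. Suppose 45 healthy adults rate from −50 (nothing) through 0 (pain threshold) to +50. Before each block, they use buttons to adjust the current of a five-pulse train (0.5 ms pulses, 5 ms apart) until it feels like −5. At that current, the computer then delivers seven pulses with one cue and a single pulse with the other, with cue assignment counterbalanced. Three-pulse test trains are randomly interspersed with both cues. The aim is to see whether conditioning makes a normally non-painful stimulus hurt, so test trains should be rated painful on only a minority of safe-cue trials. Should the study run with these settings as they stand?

Let's start with the ordering, which looks sensible. Pulses 5 ms apart should merge into one sensation that grows with their number, so if five feel like −5, three should be weaker and seven stronger. Counterbalancing handles differences between the cues, and recalibrating each block limits drift.

But how much room does that give us? Suppose we treat −5 as 45 units above no sensation. If sensation grows in proportion to pulse number, three pulses land near −23 and seven near +13. If it grows more like the cube root, they land near −12 and zero. Those are only illustrations, but the margin could be quite small, and ratings vary from trial to trial.

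Now, all of that assumes the −5 carries over from calibration to the task. During calibration, people control the current, know roughly what is coming and can turn it down. In the task, the computer is in charge, intensity is uncertain, and some trains are meant to hurt. Control and predictability tend to make a stimulus less painful, so people may well choose a current that feels stronger once those are removed. A shift of ten points or so could put the three-pulse train around threshold, with about half the safe-cue trials rated painful. Repeating the same calibration would just repeat that bias, and so would having 45 participants.

Could the vibration or habituation cancel it? They might, since both can dull the sensation, but nothing here tells us by how much. If they dominate, the seven-pulse train may not hurt, and then there is little pain to condition. So simply lowering the current isn't a safe fix either.

And this matters for the claim. You could still get a difference between cues, but if the test train already hurts half the time, you couldn't say that conditioning made a normally non-painful stimulus painful.

So I wouldn't run it as it stands. I'd set the final current from ratings of computer-delivered trains of unpredictable length, using the button setting only as a starting point. Then I'd pilot that in a few people with the cues present, and launch once seven pulses usually hurt and safe-cue test trains usually don't.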